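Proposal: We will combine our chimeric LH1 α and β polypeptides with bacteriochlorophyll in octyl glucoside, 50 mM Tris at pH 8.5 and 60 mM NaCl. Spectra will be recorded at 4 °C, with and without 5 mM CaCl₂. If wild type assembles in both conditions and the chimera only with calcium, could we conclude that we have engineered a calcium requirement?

Review: One abundant ingredient is never varied. Anything in such excess can shift a reaction through effects that are individually tiny. In flow cytometry, concentrated albumin can brighten true binders, possibly through crowding, while negative controls reveal nothing. Your unvaried ingredient is salt, and your uninformative control is wild type, which tolerates it. You could mistake enhancement for a requirement.

Evidence is limited and the mechanism unknown, but fragile chimeras can stop assembling without calcium at about 0.06 M ionic strength. Yours is 0.075 M, and classic phosphate is higher still. Please omit the NaCl and test near 0.02 M. If calcium-free complex appears, report calcium's fold enhancement. Otherwise, say only that none was detected at that ionic strength.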